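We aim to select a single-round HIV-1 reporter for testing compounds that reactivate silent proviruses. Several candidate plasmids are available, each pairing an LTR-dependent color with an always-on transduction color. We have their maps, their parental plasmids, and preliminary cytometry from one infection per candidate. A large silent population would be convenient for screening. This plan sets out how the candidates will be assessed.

A measured latent fraction depends on the reporter's layout and dose as well as on the cell. A constitutive cassette separating the tat/rev coding exons can suppress Tat and Rev, so the quietest candidate may simply be impaired. We will therefore favor cassettes located after the second exons, even where Nef is forfeited.

Because silent fractions shrink with increasing inoculum, candidates will be serially diluted and ranked at equal transduction frequencies.

The placement penalty is not seen consistently across laboratories. We will test for it by comparing gag-normalized tat/rev RNA with parental levels.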